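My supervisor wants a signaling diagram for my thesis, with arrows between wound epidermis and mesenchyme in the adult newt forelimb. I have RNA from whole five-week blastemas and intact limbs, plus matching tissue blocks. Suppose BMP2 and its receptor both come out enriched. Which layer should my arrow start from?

I can't pick either from pooled RNA. Newt red cells are nucleated, carry growth factor transcripts and BMP2 protein, and mass in adult blastema vessels, so blood is a third candidate. Only Newtic1 actually ties them to bulk enrichment, and other labs' results are mixed, so I need my own evidence for BMP2. I'll assay purified erythrocytes and locate the signal in my five-week blocks, picking out red cells and vessel walls. For this draft, I'll record whole-blastema enrichment, mention erythrocytes as a possible origin, and leave the arrow out.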